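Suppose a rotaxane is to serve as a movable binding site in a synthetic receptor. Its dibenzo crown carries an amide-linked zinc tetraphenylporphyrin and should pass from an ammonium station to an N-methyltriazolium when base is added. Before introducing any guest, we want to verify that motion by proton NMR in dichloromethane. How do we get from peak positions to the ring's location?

For each proton, write the change on deprotonation schematically, taking downfield as positive:

Δδ ≈ Δ(charge) + Δ(hydrogen bonding) + Δ(neighbouring groups).

The CH₂ groups flanking the ammonium lose both an adjacent charge and their contact with the crown, giving about −1.2 ppm. The triazolium C–H and its adjacent CH₂ gain hydrogen bonds to the crown, giving about +1.5 and +0.7 ppm. The first two terms dominate, so this pattern survives attachment of the porphyrin, although its link to ring position has not been separately measured.

For N–CH₃, the last term matters much more. A plain dibenzo crown shields it on arrival, making Δδ negative. With this porphyrin crown, Δδ is positive, at roughly half a ppm, so the usual methyl test gives the wrong verdict.

Shielding lost from a folded starting state might explain that sign, but so might deshielding gained from the arriving porphyrin or linker. A difference between two states cannot separate these.

Therefore, measure before base, after base and after reprotonation, and accept shuttling when the three station signals shift as described and approximately recover.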